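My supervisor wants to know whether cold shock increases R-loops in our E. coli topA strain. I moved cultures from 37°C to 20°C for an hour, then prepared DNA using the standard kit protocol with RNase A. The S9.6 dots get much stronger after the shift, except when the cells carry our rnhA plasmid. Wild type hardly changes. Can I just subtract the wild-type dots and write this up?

Not yet, because the mutant may have a background that wild type lacks. Kit DNA can retain double-stranded RNA despite RNase A, and S9.6 detects it. In topoisomerase mutants, this material can diminish when RNase HI is overproduced, so your plasmid could suppress the dots whichever molecule they contain.

For every strain at both temperatures, do the following.

1. Dispense two lots of roughly 300 ng into RNase III buffer.
2. Put 2 units of RNase III in each to clear the duplex RNA, and include RNase H in the second.
3. Allow three hours at 37°C, then phenol/chloroform extract and ethanol precipitate.
4. Probe half of each lot together on one membrane.
5. Subtract the second dot from the first. Only this difference represents hybrid.

The second dot should be barely visible, so extend the digestion if it is not. Then ask whether the difference grows in the cold and shrinks with the plasmid. If so, you can report a semiquantitative increase in hybrids. Your present blot supports only an increase in S9.6-reactive material.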